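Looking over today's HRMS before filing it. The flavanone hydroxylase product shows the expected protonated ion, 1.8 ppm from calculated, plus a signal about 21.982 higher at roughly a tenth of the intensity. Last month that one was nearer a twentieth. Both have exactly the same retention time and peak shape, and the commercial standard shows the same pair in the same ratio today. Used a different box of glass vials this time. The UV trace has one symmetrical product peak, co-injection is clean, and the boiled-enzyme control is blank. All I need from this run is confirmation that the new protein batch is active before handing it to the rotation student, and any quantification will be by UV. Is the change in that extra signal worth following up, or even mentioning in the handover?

No, it doesn't need following up. A signal 21.982 above the protonated ion is the sodium adduct of the same compound, which is why it has the same retention time and peak shape. Its intensity varies with traces of sodium from glassware, solvents and the source, so a move from 5% to 10% is routine. The new vials could well be responsible, and the standard showing the same ratio today confirms that it has nothing to do with your protein.

The accurate mass, clean co-injection and blank boiled-enzyme control show that the new batch is active, and the adduct won't affect quantification by UV.

I'd label the signal as [M+Na]+ on the filed spectrum so the student doesn't mistake it for a second product. The change in ratio needs no mention in the handover, so go ahead and pass the batch on.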